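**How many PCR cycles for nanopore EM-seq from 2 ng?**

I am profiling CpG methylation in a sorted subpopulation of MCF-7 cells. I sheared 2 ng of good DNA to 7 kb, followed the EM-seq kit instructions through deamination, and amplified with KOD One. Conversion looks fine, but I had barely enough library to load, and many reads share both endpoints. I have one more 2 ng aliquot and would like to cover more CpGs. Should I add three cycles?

**Best answer:** More cycles would mostly recopy the molecules you already see. Change the denaturation before APOBEC instead. The usual 85 °C in 20% formamide probably breaks long strands, and any strand broken between its adapters drops out of the library.

Let formamide do more of the melting. Following TET2/BGT and bead cleanup, get the entire sample into 6.6 µL and mix in 13.4 µL formamide, making about 67%. Give it 10 minutes at 80 °C and move it straight to ice. Build the 100 µL deamination reaction in that tube without a cleanup, as APOBEC works in the resulting 13.4% formamide. Afterwards, purify, amplify as before, and remove short products with 0.82–0.9 volumes of ProNex beads.

You should get more library and probably more distinct molecules, although the evidence on complexity is thin. Downsample your two runs to equal depth, compare duplicates and CpG coverage, and recheck conversion. If your kit has a different enzyme formulation or smaller reaction, first try both denaturations on split bulk DNA with identical cycling.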